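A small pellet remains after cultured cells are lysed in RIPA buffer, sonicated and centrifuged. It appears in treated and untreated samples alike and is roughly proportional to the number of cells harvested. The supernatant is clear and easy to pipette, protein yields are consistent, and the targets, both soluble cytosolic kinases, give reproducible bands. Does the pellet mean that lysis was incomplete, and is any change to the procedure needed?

No, a small pellet is normal after RIPA lysis, and you don't need to change anything. RIPA doesn't dissolve everything in a cell, so some cytoskeleton, extracellular matrix, residual chromatin and aggregated protein always spins down. That is why the amount follows cell number.

Soluble cytosolic kinases are among the easiest proteins to extract, and your consistent yields and reproducible bands indicate that you are recovering them reliably. The clear, easily pipetted supernatant also shows that sonication is dealing with the DNA. Harsher or longer sonication would gain little and could heat the samples.

Just keep the routine consistent:

1. Use the same ratio of buffer to cells, typically 100 to 200 µL per million cells, with fresh protease inhibitors and phosphatase inhibitors if you measure phosphorylation.

2. Spin the same way each time, for example at 14,000 g for 10 to 15 minutes at 4°C.

3. Leave a few microlitres above the pellet when you take the supernatant, since debris can streak the lanes. Spinning with the tube hinges facing outwards makes a tiny pellet easy to locate.

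The pellet would only deserve attention if you moved to a chromatin-bound, cytoskeletal or aggregation-prone target, or if a treatment began to change its size or make a kinase unexpectedly disappear. In that case, wash it once, heat it in SDS sample buffer and blot an equivalent proportion beside the supernatant. For your present experiments, discard it and carry on.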